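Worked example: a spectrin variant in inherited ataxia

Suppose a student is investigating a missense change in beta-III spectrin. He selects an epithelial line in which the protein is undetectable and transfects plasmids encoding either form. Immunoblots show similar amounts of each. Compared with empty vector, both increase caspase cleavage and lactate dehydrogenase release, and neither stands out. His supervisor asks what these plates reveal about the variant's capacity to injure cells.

A quick verdict of "no worse than normal, so benign" would wrongly assume that both proteins kill for the same reason. Epithelial cells generally contain the paralog beta-II spectrin. Normal beta-III might injure them only by adding to that supply, whereas the variant might be harmful regardless.

The student should confirm that beta-II is abundant and then remove part of that supply. He treats half his wells with beta-II siRNA and half with control siRNA, and a day later splits each half among vector, wild type and variant. Depleted vector wells must stay healthy, and harvest blots must show knockdown and matched construct levels. After dividing each readout by its own half's vector value, he tests over independent repeats whether depletion changes the variant's distance from wild type.

What matters most is which toxicity remains. If only the variant still kills, a toxic gain of function is supported, because mere inactivity would look like vector. If both kill, he should revisit knockdown and plasmid dose. Masking has little direct evidence behind it, so a second siRNA and patient-derived neurons should back up any claim.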